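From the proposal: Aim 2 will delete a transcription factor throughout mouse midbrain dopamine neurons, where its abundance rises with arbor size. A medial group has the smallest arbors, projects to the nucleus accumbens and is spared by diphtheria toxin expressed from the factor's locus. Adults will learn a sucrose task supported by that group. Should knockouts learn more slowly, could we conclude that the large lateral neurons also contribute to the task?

Reviewer's comment: This inference acquits one population because it fails to give a single, demanding response. Such responses tend to miss activity at the weak end. Immunologists meet this when T cells recognize healthy tissue and release granules but make hardly any cytokine, probably because that takes a stronger stimulus.

Your medial neurons might likewise transcribe the gene without making enough toxin to die. You would then credit lateral neurons with a deficit arising in the medial ones.

Spared cells can still depend on the gene. With Brn3b in the retina, deletion shifts even the lowest-expressing melanopsin subtype in the same direction as the rest, and its associated behavior deteriorates. That is grounds for checking here. Please label the medial group retrogradely and quantify its transcript in situ against knockout sections. If it is expressed, look for further arbor reduction at matched positions, and count cells. Before assigning the learning deficit to either population, restrict the deletion by projection.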